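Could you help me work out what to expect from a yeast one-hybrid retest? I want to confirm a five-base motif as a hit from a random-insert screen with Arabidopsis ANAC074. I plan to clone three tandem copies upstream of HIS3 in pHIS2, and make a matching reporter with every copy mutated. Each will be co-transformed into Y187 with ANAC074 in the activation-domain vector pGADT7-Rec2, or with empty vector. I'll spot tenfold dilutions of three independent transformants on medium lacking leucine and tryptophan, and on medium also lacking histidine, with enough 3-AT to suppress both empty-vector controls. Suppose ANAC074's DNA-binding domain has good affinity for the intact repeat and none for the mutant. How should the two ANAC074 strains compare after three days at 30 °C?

The ANAC074 strain with the intact repeat should grow on the histidine-free 3-AT plates, probably through several dilutions, while the ANAC074 strain with the mutant repeat should show little or no growth, like the empty-vector controls. Both should grow about equally on medium lacking only leucine and tryptophan, and the three transformants should broadly agree.

Binding to the intact repeat brings the GAL4 activation domain to the minimal promoter, raising HIS3 expression enough to overcome the 3-AT. The mutant repeat recruits nothing, so that strain has only basal expression, which you have already set the 3-AT to suppress. A faint haze in its densest spot would not count as a positive. The plates containing histidine check that you spotted similar numbers of viable cells, and any growth cost of making ANAC074 is shared by both strains.

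You are testing a fusion protein in yeast, so could the fusion itself create the signal? It would have to recognise the intact repeat but not the mutant for some reason other than ANAC074's own specificity. The activation domain supplies no such sequence recognition, and the empty vector tests it directly. Whether native ANAC074 occupies this motif in Arabidopsis is a separate question that does not affect these plates. Growth with only the intact repeat plus ANAC074 would confirm your hit as a sequence-specific interaction in yeast.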